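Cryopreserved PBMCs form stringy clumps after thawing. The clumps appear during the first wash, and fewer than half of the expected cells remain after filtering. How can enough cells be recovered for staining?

Add DNase to the thawing medium and first wash. Stringy clumps are almost always DNA from dead cells trapping live ones, so filtering before digestion throws away the cells you need.

For the next vial:

- Thaw at 37°C until a sliver of ice remains, handling only one or two vials at once to limit DMSO exposure.
- Dilute gradually into 10 mL of warm RPMI with 10% FBS and either DNase I at 100 µg/mL or Benzonase at 25–50 U/mL. Leave out EDTA, because these enzymes need divalent cations.
- Spin at 300 g for 10 minutes at room temperature. Flick the pellet loose before adding liquid, and avoid vortexing.
- Resuspend in fresh nuclease medium for 10–15 minutes at room temperature, mixing gently with a wide-bore tip. This can also rescue a suspension that has already clumped.
- Wash, count and stain. Buffer with 2 mM EDTA is useful from here onward, and filtering can wait until just before acquisition.

To locate any remaining loss, count cells and check viability immediately after dilution and again after washing. Good initial viability followed by poor recovery points to handling, so check the saved supernatant and spin it again at 400 g if it contains cells. Viability below about 70% at the outset suggests freezing or storage damage, which DNase cannot reverse. Thawing a known good vial alongside helps confirm this. If only certain samples clump, suspect granulocyte contamination from delayed blood processing. Repeat the digestion for those, and process future blood within about eight hours.

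Recovery of 60–80% is a reasonable target. If yields stay low, 250,000–500,000 live cells are enough for the major subsets, although rare populations may require pooling vials from the same draw. Stain in 50–100 µL in a V-bottom plate with a viability dye, and skip overnight resting unless the assay requires it, since it costs more cells.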